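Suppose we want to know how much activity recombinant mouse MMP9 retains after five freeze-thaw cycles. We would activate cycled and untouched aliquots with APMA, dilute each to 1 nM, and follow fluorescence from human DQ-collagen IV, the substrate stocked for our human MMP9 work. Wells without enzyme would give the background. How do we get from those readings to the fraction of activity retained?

Cleavage relieves quenching, so each slope is background plus an enzyme contribution. At equal doses, where rate is proportional to dose:

Fraction retained = (cycled slope − blank slope) / (untouched slope − blank slope).

The untouched enzyme must therefore clearly outrun the blank. Human MMP9 does so on this collagen at 1 nM, but experience at the bench predicts no usable signal from mouse MMP9, even when active. You would be dividing noise by noise, and both aliquots would look dead.

Take the slopes instead from 0.15 nM mouse enzyme on 20 µM QXL 520/5-FAM peptide, at 37°C and 494/521 nm.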